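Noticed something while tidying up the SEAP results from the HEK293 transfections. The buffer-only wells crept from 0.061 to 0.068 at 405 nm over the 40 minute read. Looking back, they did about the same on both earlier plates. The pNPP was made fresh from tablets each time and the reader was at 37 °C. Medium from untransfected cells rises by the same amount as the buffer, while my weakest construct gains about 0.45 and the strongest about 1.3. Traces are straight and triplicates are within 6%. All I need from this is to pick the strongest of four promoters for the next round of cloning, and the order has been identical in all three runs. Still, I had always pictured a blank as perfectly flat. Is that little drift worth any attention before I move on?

No, that drift is normal, and you can move on. pNPP hydrolyzes slowly by itself in alkaline buffer at 37 °C, even when freshly made, so a blank that gains 0.007 in 40 minutes is behaving well. Untransfected medium rising by the same amount also tells you that the cells and serum add no detectable phosphatase background.

The drift is about 1.6% of your weakest signal and 0.5% of your strongest, and it applies to every well, so it cannot change the order. Subtract the untransfected medium slope from each sample slope when you write up the numbers.

With straight traces, tight triplicates and the same ranking in three runs, you have what you need. Take the top promoter into the cloning.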